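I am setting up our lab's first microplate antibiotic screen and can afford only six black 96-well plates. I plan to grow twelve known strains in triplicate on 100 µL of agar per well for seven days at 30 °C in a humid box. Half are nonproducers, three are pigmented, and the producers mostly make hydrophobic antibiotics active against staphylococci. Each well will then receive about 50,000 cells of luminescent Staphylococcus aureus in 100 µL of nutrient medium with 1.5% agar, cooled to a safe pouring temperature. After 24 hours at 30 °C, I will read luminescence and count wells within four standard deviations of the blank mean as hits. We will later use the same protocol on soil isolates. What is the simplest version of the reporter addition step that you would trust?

What must a hit achieve? It has to be almost as dark as a blank, so even a small surviving population of reporters could hide a real producer.

Could heat, starvation or pigment mislead me? The agar is safely cooled, and the overlay brings fresh nutrients. Pigment may dim the signal, but is unlikely to reduce a fully grown reporter to background. Black walls limit light from neighboring wells.

Is the overlay agar just a support? In a well of about 0.32 cm², its depth is 0.1 cm³/0.32 cm², or roughly 3 mm. It fixes some reporters at the top, farthest from the antibiotic, with the best oxygen supply for luminescence and the clearest path to the detector.

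Would the antibiotic reach them in time? Assuming a free diffusion coefficient of 0.0005 mm²/s, the journey takes about 3²/(2 × 0.0005) = 9,000 seconds, or two and a half hours. That is tolerable, but a poorly soluble compound held in the colony or adsorbed to plastic could take much longer to reach an inhibitory concentration there. The seven days of growth load only the bottom layer. I therefore see a risk of a glowing surface above a well that contains a good antibiotic.

Would softer agar solve that? It would still hold cells away from the source. Broth allows mixing and lets staphylococci settle toward the antibiotic-loaded surface. Since I am measuring whole wells and have no inhibition zones to preserve, I have little need for a gel.

What could broth make worse? The test strain might spread through it and compete for oxygen or nutrients, darkening the reporter without an antibiotic. The six nonproducers test that directly.

What would I do, then? I would omit the overlay agar and gently add the 50,000 cells in 100 µL of room-temperature nutrient broth. I expect better detection of hydrophobic producers, with moderate confidence. My one precaution is to run a single plate first, with all twelve strains, reporter-only wells and blanks, and commit the other five only if producers go dark while nonproducers stay above the cutoff.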